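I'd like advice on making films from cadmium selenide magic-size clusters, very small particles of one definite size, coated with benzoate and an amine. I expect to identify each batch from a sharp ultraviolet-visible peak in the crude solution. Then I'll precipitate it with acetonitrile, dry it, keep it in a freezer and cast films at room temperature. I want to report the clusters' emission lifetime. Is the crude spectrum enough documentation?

An absorption spectrum comes from whatever particles occupy the cuvette at that moment, so yours will describe the material before precipitation, freezing and casting. In oleate-capped cadmium sulfide clusters, purification with isopropanol and toluene sometimes generates ordinary quantum dots, and temperature alone switches the structure, moving the peak by about 10 nm. Even there, laboratories disagree in their findings. Whether your selenide and solvent behave similarly is unsettled, but if they do, your lifetime could belong to dots or another structure.

Record the crude spectrum, then redisperse a little freshly dried powder and scan at once. Repeat after freezer storage, and take spectra of the film before and after the lifetime measurement. Scale the curves to equal height and compare peak position, width and absorption at longer wavelengths.

If a new long-wavelength band suggests dots, try faster drying first and scan again. If the sharp peak moves, try shorter storage or another temperature and retest. Assign the lifetime to your original clusters only when their spectrum survives the whole sequence.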